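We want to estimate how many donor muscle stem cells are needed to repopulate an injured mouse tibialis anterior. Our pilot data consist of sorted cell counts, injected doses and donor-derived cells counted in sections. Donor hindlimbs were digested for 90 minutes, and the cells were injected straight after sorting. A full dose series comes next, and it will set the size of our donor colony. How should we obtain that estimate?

Graft size is roughly dose × surviving fraction × expansion per survivor. Digestion activates the stress kinases p38 and JNK, compromising cells before injection, so the pilot probably overstates the dose required.

Because this signalling begins during dissociation, protection must precede it: use 10 µM SB202190 plus 2.5 µM SP600125 through sorting, with one-tenth strength at harvest and in washes. Because warm exposure prolongs stress, digest for only 40 minutes. Because freed cells need no further enzyme, move them to ice at 20 minutes and redigest the fragments. Build the dose series from these cells.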